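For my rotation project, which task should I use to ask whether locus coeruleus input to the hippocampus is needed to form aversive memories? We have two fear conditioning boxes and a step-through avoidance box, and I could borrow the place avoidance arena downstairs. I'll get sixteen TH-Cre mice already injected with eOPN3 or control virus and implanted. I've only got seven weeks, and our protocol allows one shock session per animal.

I'd use contextual fear conditioning. It needs only one shock session, gives a graded measure, and two boxes let you run all sixteen mice in a day. eOPN3 suppresses release for minutes, which suits inhibition throughout training.

1. In weeks one and two, check the shock settings and scoring, using spare mice if approved. Allow about six weeks from injection for expression in these long axons.
2. In week three, handle and tether the mice for five days outside the boxes.
3. In week four, give three minutes of exploration and three 2-second, 0.5 mA shocks a minute apart. Give both groups pulsed green light, around 5 to 10 mW, from two minutes before entry, and balance groups across boxes.
4. Test for five minutes without light at 24 hours, then in a different context the next day, scoring blind.
5. Keep the remaining weeks for histology and analysis, including TH staining to check specificity.

If freezing is reduced, a memory may have formed that needs the same inhibition for retrieval. This varies between circuits, so check before perfusing: retest both groups with light off then on, in the training context and a novel one, counterbalanced. eOPN3 recovers slowly, so use separate days and check reversal in a later session.

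Step-through avoidance is better if your lab already runs it reliably with tethers, but latencies are variable and often hit the cutoff. Place avoidance suits spatial questions, but usually needs repeated shock sessions.

Eight per group will only detect a large effect, so interpret a null cautiously. Shield the fiber connections and keep the laser off while plugging in, because eOPN3 is very light sensitive.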